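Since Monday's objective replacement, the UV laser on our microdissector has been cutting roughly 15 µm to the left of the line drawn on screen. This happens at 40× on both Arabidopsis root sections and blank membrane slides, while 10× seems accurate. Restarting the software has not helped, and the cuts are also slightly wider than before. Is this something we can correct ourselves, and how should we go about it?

Yes, you can usually fix this yourselves. Laser position and focus are stored per objective, so the 40× is almost certainly using the old lens's settings.

1. Check that the objective is fully seated, correctly listed in the software and approved for UV cutting. Set any correction collar for your slides.
2. Save the current settings, then focus on a blank membrane at 40×.
3. Adjust the laser focus in small steps at low power until you get the thinnest line. Then use the lowest power, and smallest aperture if adjustable, that cuts through.
4. Run the laser position calibration for 40× only. Typically, the laser fires test spots and you click on their centres.
5. Save, then cut squares at the centre and edges of the field. They should land within a micron or two of the line.
6. Confirm on a spare root section. If cell walls resist, try a slower cut or second pass before adding power.

If the cuts stay wide, compare the old and new objectives' part numbers, since similar lenses can behave quite differently in UV. Call the installer if the offset drifts or exceeds the calibration range, and leave internal beam alignment to them.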